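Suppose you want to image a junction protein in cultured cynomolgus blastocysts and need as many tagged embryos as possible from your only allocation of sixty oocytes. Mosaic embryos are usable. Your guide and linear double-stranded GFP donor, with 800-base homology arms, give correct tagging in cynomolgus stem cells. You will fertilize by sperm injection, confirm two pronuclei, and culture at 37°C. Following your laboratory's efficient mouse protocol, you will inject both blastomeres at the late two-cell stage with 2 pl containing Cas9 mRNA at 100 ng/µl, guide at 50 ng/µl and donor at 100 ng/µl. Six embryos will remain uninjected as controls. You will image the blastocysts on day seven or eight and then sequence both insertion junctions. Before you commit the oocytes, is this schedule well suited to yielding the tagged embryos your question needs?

Sixty oocytes will shrink to perhaps ten or twenty blastocysts after fertilization, controls and culture, so the tagging rate matters greatly. The stem cell result makes a bad guide or faulty homology arms unlikely. Mosaicism costs me nothing, and junction sequencing will help distinguish correct tags from stray insertions. Linear DNA can be toxic, but that risk accompanies any schedule, and the uninjected embryos should expose a severe effect.

Why does late two-cell injection work so well in mice? Their two-cell stage has an unusually long G2, coinciding with major genome activation. Cas9 mRNA therefore has hours to be translated and to cut while homologous repair is available. Macaque embryos activate their genome later, around the six- to eight-cell stage, and I have no reason to expect the same long pause at two cells.

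If I inject late in that shorter cycle, much of the Cas9 will appear around mitosis or in the following G1. Having four cells to edit offers more chances, and some reagent will last into later S phases. But cuts made in G1 are mostly repaired by end joining, and the resulting indels can destroy the guide's target before the donor can be used. Efficient cutting could then leave me with heavily edited blastocysts, few green junctions and some cells lacking the very protein I want to see. I would discover this only after spending every oocyte.

Injection at the pronuclear stage gives the mRNA time to be translated during a long first cycle, with part of S phase and G2 still ahead. Sperm injection makes that timing reasonably predictable, and I will already be inspecting the pronuclei. Waiting for genome activation would instead mean injecting many small, asynchronous blastomeres.

I am fairly confident that the mouse rationale does not transfer, though less sure how much an earlier injection will gain. With too few embryos to compare schedules convincingly, I will keep the reagents and six controls, and inject the rest once two pronuclei are confirmed.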